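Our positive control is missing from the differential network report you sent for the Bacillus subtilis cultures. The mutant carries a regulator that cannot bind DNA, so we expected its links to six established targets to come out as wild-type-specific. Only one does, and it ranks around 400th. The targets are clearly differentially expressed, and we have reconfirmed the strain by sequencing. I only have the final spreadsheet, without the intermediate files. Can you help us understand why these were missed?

My best bet is that these links were never detected in the wild type, leaving nothing to lose in the mutant. Differential expression measures shifts in means, whereas network edges usually reflect covariation within each strain. Many Bacillus regulators are controlled by phosphorylation, ligands or partner proteins, so their transcripts barely track their targets. I don't have the report or run files here, but I would check these causes in order:

- The regulator's transcript is a poor proxy for its activity, or hardly varies across your cultures. Test whether the six targets correlate with each other instead, or estimate activity from other regulon members.
- There were too few cultures. With fewer than about 20 per strain, edge differences are very noisy, so test the six as a set.
- The links were filtered out. Sparse methods can drop a regulator's edges in favor of links between its targets, especially within an operon. Collapse operons and inspect the unthresholded scores.
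- The links appear in both strains. The mutant gene is presumably still transcribed, and growth phase or a shared sigma factor could preserve the correlations. Adjust for growth stage and batch.

The quickest check is to plot each target against the regulator using normalized expression, colored by strain. Two shifted, shapeless clouds support the first explanation, while a noisy wild-type trend suggests low power. A tight trend only in the wild type points to filtering, and similar slopes indicate a shared edge.

The final spreadsheet probably cannot settle this, so request the normalized matrix, sample metadata, method settings and each strain's unfiltered edge scores. Meanwhile, search it for lost links among the six targets, and treat the hit at rank 400 as unconvincing unless it passes false discovery correction.

If the wild type shows no covariation, this control cannot tell you whether the other edges are reliable. Use differential expression plus binding motifs or ChIP data for this regulon, and sample across inducing conditions next time.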